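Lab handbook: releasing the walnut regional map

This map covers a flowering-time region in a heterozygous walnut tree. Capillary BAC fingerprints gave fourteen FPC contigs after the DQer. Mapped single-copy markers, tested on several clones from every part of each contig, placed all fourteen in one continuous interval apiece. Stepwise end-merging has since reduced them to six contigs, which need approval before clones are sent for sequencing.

Review the end-merges in the usual way. That review is insufficient when the initial build hides false joins, which can outlast the DQer and often leave about 20% or more questionable (Q) clones. Here, markers have verified all fourteen starting contigs throughout, so only the new joins remain untested.

1. List the merges from weakest to strongest, because loose cutoffs admit more chance overlaps.
2. Compare marker positions across each join, because true neighbors should occupy adjacent or overlapping intervals. Allelic contigs may share an interval without being wrongly placed.
3. Retest any lone discordant clone, then correct its assignment or remove it. One clone cannot establish a false join.
4. Undo a merge when at least two clones on each side support incompatible positions, since independent anchors outweigh shared bands.
5. Confirm that each final contig occupies one interval, to catch editing mistakes, and release the map.

Ranking by Q fraction adds nothing here. Its record elsewhere is mixed, so check it against random low-Q contigs before relying on it for an unverified build.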